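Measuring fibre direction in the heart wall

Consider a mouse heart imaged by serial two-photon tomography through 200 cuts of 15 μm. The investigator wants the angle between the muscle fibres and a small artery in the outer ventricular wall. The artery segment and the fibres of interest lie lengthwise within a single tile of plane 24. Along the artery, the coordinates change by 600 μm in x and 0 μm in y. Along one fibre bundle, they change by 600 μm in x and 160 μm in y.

Before taking an angle from a sectioned volume, ask which images supplied the coordinates. When a structure is followed across many cuts, slight offsets between planes can add up to a few hundred microns and pass for anatomical tilt. The amount must be measured for each instrument. Such work calls for an independent reference, such as embedded spherical beads whose centres give the offset of every plane.

Here, all the coordinates come from one tile of one plane. No cut took place between recording the two ends of either structure, and no stitching boundary separates them. Any offset of plane 24 moves all the points equally and cancels when their coordinates are subtracted. Ordinary plane geometry therefore gives the right answer, and bead correction would leave it unchanged.

1. Open the original tile and apply the usual pixel calibration in x and y.
2. Mark two well-separated points on the artery's centreline. If its outline is irregular, mark several and fit a straight line.
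3. Mark the fibre bundle in the same way, choosing a straight stretch that stays within the image plane.
4. Calculate each direction as θ = atan2(Δy, Δx). The artery gives 0°, and the bundle gives atan2(160, 600), or about 15°.
5. Subtract the two directions and express the difference as the acute angle between the lines. This bundle runs at about 15° to the artery.
6. Repeat the marking to estimate reading error, then measure the other bundles in the tile to describe their spread.

The investigator should report the angles together with the plane number and the artery used as the reference. The 160 μm displacement reflects the course of the fibres and can be accepted as measured.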